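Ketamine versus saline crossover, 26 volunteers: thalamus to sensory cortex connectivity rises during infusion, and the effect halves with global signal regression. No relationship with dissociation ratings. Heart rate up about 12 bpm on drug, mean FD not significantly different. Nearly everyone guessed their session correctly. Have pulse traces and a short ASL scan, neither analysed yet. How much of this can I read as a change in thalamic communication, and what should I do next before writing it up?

Little of it can be attributed to thalamic communication yet. Ketamine alters cardiovascular physiology and can change breathing, both of which affect BOLD correlations. The halving shows a substantial global component, which could be vascular or neural.

1. Start with the pulse traces. Add RETROICOR, heart rate and pulse amplitude regressors, then re-estimate with and without global regression.
2. Check whether ASL perfusion changes track the effect, remembering that transit time may change too.
3. Compare censored frames, DVARS and the FD trace's skew, spectrum and autocorrelation, since bursts, jitter and slow fluctuations can share one mean. These are noisy in single runs, but check whether their drug minus saline differences track the effect.
4. Test specificity against other thalamic connections and with partial correlation.

If it survives, report altered thalamocortical BOLD coupling, acknowledging unblinding. The dissociation null says little with 26 people. A stronger claim needs a follow-up with end-tidal CO2, EEG and an active comparator.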